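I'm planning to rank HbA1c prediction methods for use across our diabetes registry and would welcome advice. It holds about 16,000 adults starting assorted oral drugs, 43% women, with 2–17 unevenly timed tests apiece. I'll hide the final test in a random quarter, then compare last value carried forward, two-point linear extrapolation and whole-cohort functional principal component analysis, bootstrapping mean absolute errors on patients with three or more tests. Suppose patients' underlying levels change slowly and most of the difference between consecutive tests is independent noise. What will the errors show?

Let's write each test as a slowly moving level plus noise with standard deviation σ. Carrying forward includes the noise of both the previous and hidden tests, giving an error spread of about 1.41σ. With equal spacing, extrapolation predicts twice the last value minus the one before, giving about 2.45σ, and it gets much worse when two close tests are projected across a long gap. Functional PCA averages over each history and shrinks towards the cohort, giving roughly 1.2σ with two earlier tests and approaching σ with many.

Could pooling different ages, sexes, drugs and testing schedules handicap it? We still estimate each patient's own component scores, so stable differences in level are absorbed. To reverse the ranking, subgroup patterns missed by the components would have to contribute errors approaching σ. That is unlikely with slow change, dominant noise and 16,000 patients to learn from.

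So we should see functional PCA lowest, carry-forward second and extrapolation clearly worst. In mean absolute error, we'd expect functional PCA to be roughly 10–25% below carry-forward, and extrapolation roughly 70% above it, or more with uneven timing. With up to 4,000 held-out patients, a paired bootstrap should separate all three comfortably.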